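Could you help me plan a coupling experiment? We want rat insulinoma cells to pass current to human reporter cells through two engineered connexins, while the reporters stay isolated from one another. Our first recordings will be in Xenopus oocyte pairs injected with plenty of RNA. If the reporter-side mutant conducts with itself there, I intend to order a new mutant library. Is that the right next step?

Hold the order until you have mammalian data, because self-coupling seen in oocytes can be undetectable in mammalian cells. Express the mutant in HEK293FT cells lacking Cx43 and Cx45, at the level your reporters require and above it. Confirm that it reaches the membrane, then record self-pairs by dual patch clamp. Include partner pairs and Cx36 pairs, which must couple, and untransfected pairs, which set the background. Use one labelling and selection rule for every transfected group. Order the library if self-coupling persists at the required level, and keep the mutant if it couples only with its partner.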